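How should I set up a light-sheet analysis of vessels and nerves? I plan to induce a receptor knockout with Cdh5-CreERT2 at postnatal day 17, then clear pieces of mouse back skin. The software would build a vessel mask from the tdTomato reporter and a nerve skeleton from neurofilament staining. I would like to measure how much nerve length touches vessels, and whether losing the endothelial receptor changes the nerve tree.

Build your vessel mask from a CD31 stain. In back skin, that driver labels perineurial cells as well as endothelium, and they form sleeves around nearly all thick nerve bundles. Your software would call those sleeves vessels and score a nerve's contact with its own covering as vascular contact. Changing microscopes does not alter this, and neither does staining for VE-cadherin, which both cell types express. The sleeves lack CD31.

The larger issue is that your knockout reaches them too, which no mask can repair. Sort reporter-positive cells and identify the Pecam1-negative population expressing Krt19, Slc2a1, Itgb4 and Perp. Ask whether it expresses your receptor in controls and loses it in mutants. Do the same for any labeled Schwann or mural cells. Meanwhile, describe any altered nerve tree as a consequence of deletion in "Cdh5-expressing cells".

If those other populations never express the receptor, or demonstrably keep it, call the effect endothelial. If any expresses and loses it, repeat the deletion with an endothelial driver verified to spare them before crediting vessels.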